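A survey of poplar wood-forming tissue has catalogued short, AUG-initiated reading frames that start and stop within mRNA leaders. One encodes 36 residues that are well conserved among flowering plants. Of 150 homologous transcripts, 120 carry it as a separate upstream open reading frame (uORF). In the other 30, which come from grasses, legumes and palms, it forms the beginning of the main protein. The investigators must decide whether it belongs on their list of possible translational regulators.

Judge such a candidate by the share of transcripts that are fused. Splice variants can join a true regulatory uORF to its main ORF in about a quarter of homologous transcripts, even across distant lineages, so taxonomic spread cannot establish misannotation.

With at least ten transcripts, calculate fused / (fused + separate). In plants, set aside values of 0.3 or more, after confirming that known regulators pass in your database. The poplar sequence scores 0.20 and remains unresolved but worth testing. The threshold is empirical, and passing it does not prove function.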